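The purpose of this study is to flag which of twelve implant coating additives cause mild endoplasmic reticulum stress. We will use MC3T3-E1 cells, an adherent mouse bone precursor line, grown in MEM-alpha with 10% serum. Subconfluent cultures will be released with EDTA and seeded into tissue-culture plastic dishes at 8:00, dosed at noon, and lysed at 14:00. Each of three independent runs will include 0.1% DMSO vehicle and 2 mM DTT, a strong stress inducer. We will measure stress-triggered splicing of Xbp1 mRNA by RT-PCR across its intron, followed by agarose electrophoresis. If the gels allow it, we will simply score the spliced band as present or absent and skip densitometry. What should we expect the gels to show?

A spliced band appears whenever enough Xbp1 transcripts have lost their 26-nucleotide intron to be visible after amplification. Separating products that close is routine with a short amplicon and a roughly 3% gel. Spliced and unspliced strands can form an additional hybrid band, but that complicates estimating proportions more than seeing whether splicing occurred.

Timing is unlikely to spoil the positive control, since DTT disrupts disulfide formation quickly and two hours is ample for strong splicing. Slower additives could be missed, so negatives will apply only to that exposure. DMSO at 0.1% is unlikely to cause appreciable stress itself.

Scoring presence or absence also requires the vehicle lane to be blank, and that is much less secure. MC3T3-E1 cells make and secrete collagen, so their endoplasmic reticulum carries a real folding load, and some basal splicing is normal in secretory cells. Yours will also have been detached with a calcium chelator and replated only four hours before dosing. At lysis they will still be spreading and rebuilding their matrix, which could add to that baseline, although I am less sure of this contribution. Endpoint PCR can make even a small spliced fraction visible. If, for illustration, vehicle cells splice 10% of their transcripts and a mild additive raises that to 20%, both lanes score as present despite a doubling. Reducing the cycles until the vehicle band disappears would merely set an arbitrary threshold that might hide mild responses too. DTT would look convincing either way, and three runs would reproduce the same difficulty.

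Expect mostly spliced product with DTT, and probably a strong unspliced band plus a fainter spliced band in both vehicle and additive lanes. I think that background is likely enough to make yes-or-no scoring a poor bet for mild stress. Seed the cells a day or two earlier so they can settle, and keep the densitometry, comparing each additive's spliced fraction with its same-run vehicle at a cycle number below saturation.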